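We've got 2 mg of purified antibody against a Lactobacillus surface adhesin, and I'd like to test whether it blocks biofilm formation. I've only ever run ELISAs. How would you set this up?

I'd use a 96-well crystal violet assay, which handles much like an ELISA. First exchange the antibody into PBS if it contains azide, then filter-sterilise it. Before spending any, confirm that your strain forms a biofilm in flat-bottomed, tissue-culture-treated plates. MRS without Tween 80 is a good starting medium.

Dilute an overnight culture to an OD600 of about 0.05 and mix 90 µL with 10 µL of antibody per well, for final concentrations of 1, 10, 30 and 100 µg/mL. Preincubate for 30 minutes before plating. Include PBS alone, matched nonimmune or isotype IgG, and cell-free wells for every treatment. Four culture and four cell-free wells per dose on three separate days use under 0.4 mg.

Fill the outer wells with water and incubate without shaking for 24 to 48 hours at your strain's usual temperature. Read OD600 to check growth, then rinse twice with PBS by pipette, since a plate washer can strip biofilm. Air-dry, stain with 125 µL of 0.1% crystal violet for 15 minutes, rinse three times with water and dry. Dissolve in 150 µL of 30% acetic acid, read at 590 nm and subtract the cell-free PBS blank from every group. Report the cell-free antibody wells separately, because protein can leave more stain without bacteria than with them, so subtracting those wells could mimic blocking.

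Look for a dose-dependent drop relative to control IgG with growth unchanged. Antibodies can also clump bacteria, so check microscopically and use Fab fragments if that happens. If nothing changes, try a two-hour attachment assay, because growth can mask early blocking.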